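A tetracycline switch is supposed to hold a bacterial gene off until inducer is added. I read that one which behaves in E. coli can be almost fully on in Pseudomonas putida, possibly because repressor is scarce. Comparing induced with uninduced cultures then compares on with on.

My other reading concerned GDF15, a protein normally cut to its mature form. Mutating the cut site doesn't stop certain cells from releasing mature-sized protein, perhaps through a neighbouring site, so the uncut form can get undeserved credit. Both baselines contain what they were built to exclude.

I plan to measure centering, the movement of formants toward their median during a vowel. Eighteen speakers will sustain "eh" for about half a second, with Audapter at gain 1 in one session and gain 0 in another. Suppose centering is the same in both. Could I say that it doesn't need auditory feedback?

Gain 0 is my uninduced culture, an assumed blank. If deviation still reaches the ears, speakers could use it in both sessions, and I would credit nonauditory control as wrongly as one might credit uncut GDF15. Only the reasoning carries over, since my leak would probably come from tracking and filtering errors.

Audapter's gain 0 can leave about half the measured mid-vowel deviation, so I must regard it as partial attenuation. I'll record microphone and headphones, re-track both offline, and compute each speaker's heard-to-produced deviation ratio at 40–60% of the vowel. I also need 5–30%, where correction would get its information. Unless heard deviation is negligible from that early window onward, I can say only that the measured reduction didn't detectably change centering.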